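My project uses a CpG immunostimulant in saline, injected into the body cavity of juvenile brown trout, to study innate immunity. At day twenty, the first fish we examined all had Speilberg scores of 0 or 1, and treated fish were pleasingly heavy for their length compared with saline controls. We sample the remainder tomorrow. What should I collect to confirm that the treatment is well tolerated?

Check whether that extra weight is fluid. Record swollen bellies before cutting and free fluid once inside. Next, inspect the fat below the injection point and give pigment and adhesions separate grades: 0 (none), 1 (single), 2 (moderate) or 3 (extensive). Your current scale ignores pigment until grades 5–6, although water-based injections can produce it without adhesions. Preserve the injection site, heart, liver, spleen and anterior kidney for martius scarlet blue, which reveals fibrin that gross grading misses. This advice rests on limited rainbow trout evidence, so examine your controls identically.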